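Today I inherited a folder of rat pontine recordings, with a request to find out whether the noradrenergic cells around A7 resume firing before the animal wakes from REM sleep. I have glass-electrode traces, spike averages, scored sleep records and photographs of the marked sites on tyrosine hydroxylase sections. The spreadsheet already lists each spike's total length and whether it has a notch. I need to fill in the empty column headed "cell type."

I am tempted to use the existing columns, but neither will do. An ordinary spike can be long just because the whole thing is drawn out, and insisting on notches could cost me most of the A7 cells. What I need to know is whether the trough lags more than the first phase predicts.

So I will confirm that everything went through the same 0.3–3 kHz filter, flip the peaks upward and settle on one way to mark onset. From there I will measure D2, ending where the falling peak crosses baseline, and D3, ending at the bottom of the trough. Taking D3/D2 cancels the stretching. If ordinary spikes don't land near 1.5, I should revisit my landmarks.

Anything over about 1.7 goes on my shortlist. That number was chosen after the fact, so I will let the gap in my histogram set the line, keeping the sleep records closed. If I see no gap, I won't invent two groups.

Shortlisted cells get "putative noradrenergic" only when their marks sit among stained neurons. Finally, I will swap the borderline assignments and see whether my answer about awakening holds.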